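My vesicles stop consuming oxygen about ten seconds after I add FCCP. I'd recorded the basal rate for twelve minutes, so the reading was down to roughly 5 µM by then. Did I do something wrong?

You almost certainly just ran out of oxygen. Air-saturated buffer holds about 250 µM at 25 °C, so you were using roughly 20 µM per minute. Even at that rate, the last 5 µM would go in fifteen seconds, and FCCP would shorten that. Nothing here suggests damaged vesicles.

Next time, start with fresh, air-saturated buffer and record the basal rate for only one or two minutes, until the slope is steady. Add FCCP while oxygen is still above about 150 µM. If the uncoupled trace is too steep to measure for at least thirty seconds, halve the amount of vesicles. Wash the chamber and stopper with ethanol and then water beforehand, because leftover FCCP will inflate the next basal rate.

To confirm the explanation, let a run flatten out, lift the stopper and stir to admit air, then close it again. Consumption should resume. If it stalls with plenty of oxygen present, add more electron donor, which may also have run out.

The early, linear part of your existing trace still gives a valid basal rate. Don't calculate a respiratory control ratio from those last ten seconds, though, since low oxygen and the electrode's response time will make the uncoupled rate look too small.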